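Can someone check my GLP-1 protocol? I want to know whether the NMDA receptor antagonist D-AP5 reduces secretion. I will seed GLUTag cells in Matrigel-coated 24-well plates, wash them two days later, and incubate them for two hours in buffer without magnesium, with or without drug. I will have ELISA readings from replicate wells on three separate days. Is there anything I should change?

Your buffer choice is fine. The time to worry about leaving out magnesium is when the wells contain established primary gut crypts, which can peel off rapidly and need an attachment test first. You are using GLUTag cells. They keep normal viability and basal secretion without Mg²⁺ in an assay of this length, so you can relieve the NMDA channel block in the ordinary way.

Here is how I would run it.

1. Make the base buffer with 120 mM NaCl, 5 mM KCl, 2 mM CaCl₂, 24 mM NaHCO₃, 15 mM HEPES, 10 µM glycine and 0.1% fatty-acid-free BSA. It should be pH 7.4 at 37°C.

2. Prepare your test solutions with 300 µM glycine and 100 µM glutamate, one with D-AP5 and one with its vehicle. This is the addition that matters most for your question, because an antagonist's effect can be missed in base buffer alone.

3. Include wells with base buffer plus vehicle, so that you also have a measure of basal release.

4. Remove the growth medium and wash gently with warm base buffer, treating every well alike.

5. Add equal volumes of the solutions and incubate for two hours at 37°C. Use a CO₂ incubator, since bicarbonate buffers can turn alkaline in room air.

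6. Collect the supernatants on ice, spin out any debris, and measure GLP-1 according to your kit's instructions.

7. Within each day, compare D-AP5 against vehicle in the supplemented buffer. Treat the three days as your independent repeats.

When you write it up, describe the result as a finding in this murine line, as its NMDA responses have not been confirmed in primary cells. You have no need for a magnesium titration or an extra attachment pilot. Add the glutamate and glycine, leave the magnesium out, and run your plates.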